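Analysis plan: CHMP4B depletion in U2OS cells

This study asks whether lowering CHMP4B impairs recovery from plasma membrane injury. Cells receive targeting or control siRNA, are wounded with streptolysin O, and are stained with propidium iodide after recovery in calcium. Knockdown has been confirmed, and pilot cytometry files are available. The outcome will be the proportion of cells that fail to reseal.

The customary analysis would split dim from bright cells at the valley after one mild dose and five minutes. That scores slightly leaky cells as repaired and may let slow ones finish.

We will instead stop repair at two minutes across 50–300 ng/ml and fix the threshold at each group's viable no-toxin 99th percentile. Incomplete resealing will be 100 × (P − P₀)/(100 − P₀), where P and P₀ are percentages above threshold with and without toxin. Because findings vary among laboratories, the analyst must inspect overlays for dim-peak shifts and verify differences by imaging.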